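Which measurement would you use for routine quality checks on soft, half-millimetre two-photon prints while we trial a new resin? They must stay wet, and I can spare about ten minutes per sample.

I'd measure dimensions under a light microscope with the print submerged, and track them as a percentage of the design size. It's quick and nondestructive, and in soft materials swelling is a sensitive indicator of crosslinking. A print that comes out larger than usual at the same settings is usually less well cured. The same image also shows sagging, missing features and lifting from the glass.

Use a glass-bottom dish and a calibrated 5x or 10x objective, with phase contrast or a partly closed condenser to bring out the edges. Take one image at the base and one at the top, then measure two widths and a hole or gap in Fiji. The top tells you more about swelling, because the glass restrains the base. That should take about five minutes. Keep the liquid, temperature and time since development the same, ideally after an overnight soak, since any of these can change the size.

Note the focus travel between the two images too, and multiply by about 1.33 in water for a rough height. If you print with a low-magnification lens, short or distorted parts may mean weakly joined layers even though they nominally overlap, so try finer slicing before more power.

It helps to add the same small test piece to every print, such as a 200 µm block on a narrow stalk so it can swell freely. Measure five to ten good ones across a few runs to establish normal scatter, then flag anything more than about three standard deviations from their mean. Printing one set at a deliberately low dose will show whether the check can catch undercuring.

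If stiffness is what matters for your application, use submerged microindentation with a spherical tip instead. Once set up, a few indents on a flat pad can fit into ten minutes. Keep the depth below about a tenth of the pad's thickness so the glass contributes little. For internal channels or accurate heights, a confocal stack with fluorescent dextran in the bath is better, although it's slower and needs a refractive index correction for depth.

For this trial, I'd image every sample and, if you can borrow an indenter, check one or two per resin batch.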